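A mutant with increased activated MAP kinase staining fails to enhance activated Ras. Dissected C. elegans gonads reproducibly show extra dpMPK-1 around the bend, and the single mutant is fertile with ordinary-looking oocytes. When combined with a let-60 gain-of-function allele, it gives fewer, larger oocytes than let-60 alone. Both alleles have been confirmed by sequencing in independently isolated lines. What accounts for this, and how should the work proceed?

My best bet is that the mutant raises MPK-1 phosphorylation while reducing its output. Excess Ras signalling gives many small oocytes, so fewer, larger ones suggest suppression. Those small oocytes are linked to precocious activation in early pachytene, which speeds meiotic progression, so extra dpMPK-1 at the bend alone is no reason to expect enhancement. Losing a substrate, scaffold or localisation factor could weaken both the oocyte response and negative feedback, letting dpMPK-1 accumulate. The single mutant could retain enough output to look normal. Loss of the MPK-1 substrate RSKN-1 gives your combination of phenotypes, though the mechanism is unproven, so check whether your gene is rskn-1 or acts with it.

Next likeliest is that signalling really is higher, but the double responds with more germ cell death. MPK-1 promotes apoptosis near the bend, which could leave fewer oocytes sharing the cytoplasm. Third, the gene may affect oocyte growth independently, for example by slowing germ cell supply or ovulation.

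Start by staining wild type, both singles and the double together for dpMPK-1, total MPK-1 and DNA, about 24 hours after L4. Compare all genotypes at both 20 and 25 °C, especially with let-60(ga89), which is strongest at 25 °C. Score about 20 gonad arms each, blind, measuring early pachytene, midpachytene, bend and proximal oocytes separately. In siblings, measure oocyte size, ovulation rate and corpses by DIC or CED-1::GFP, and check that sperm are present, since they drive proximal activation.

If the double keeps high dpMPK-1 in early pachytene without extra corpses, pursue a downstream or parallel defect by checking nuclear MPK-1 and, if you can get an antibody, phosphorylation of a substrate such as HTP-1. If corpses increase, remove ced-3. Restored small, crowded oocytes would support the death explanation, provided you compare with the ced-3 let-60 control. If dpMPK-1 falls below that of let-60 alone, look for induced feedback. The phosphatase LIP-1 is a candidate, but its effect on germline MPK-1 is disputed, so test it in the region and output you care about.

The most useful functional test is to lower signalling with partial mpk-1 RNAi or mpk-1(ga111) at 20 °C. A mutant with reduced output should worsen the defects, giving larger oocytes or pachytene nuclei past the bend, whereas a true negative regulator should relieve them, which is easier to see at 25 °C. If neither happens, pursue oocyte growth directly. Meanwhile, confirm causation by rescue or a second allele, since independent lines can share a linked mutation.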